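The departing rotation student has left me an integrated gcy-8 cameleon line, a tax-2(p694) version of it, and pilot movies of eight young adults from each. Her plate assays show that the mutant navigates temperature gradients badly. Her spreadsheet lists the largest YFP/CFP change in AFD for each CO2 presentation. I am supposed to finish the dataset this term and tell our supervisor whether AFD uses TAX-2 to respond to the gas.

Adding rows to this spreadsheet will not settle the question. Since p694 is a promoter deletion, it can spoil behavior without behaving as a null in AFD. In fact, it enhances the late CO2 rise, whereas the null tax-2(ot25) lacks that rise. Both appear to lose the early dip, and neither silences the cell completely. The largest change would hide these distinctions, because the removal spike is normally three to four times the rise.

My first job is therefore to cross our integrated sensor into ot25. The gcy-8 promoter relies on tax-2, so picking the brightest offspring could throw away the homozygotes I want. I will save the dim ones and verify both mutant lines by sequencing.

Next I will measure baseline brightness, give the null longer exposures, and pair each mutant with wild type at its own settings. I will aim for 10–20 worms per genotype, spread over several days, with three-minute pulses of 3% CO2 in 21% O2 and mock switches.

The new spreadsheet will hold three values of (Rf − R0)/R0 per worm, where R is mean YFP/CFP. I will tune these starting windows on wild type.

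| Phase | R0 | Rf |
|---|---|---|
| Early dip | 30–10 s before CO2 starts | 10–30 s after it starts |
| Late rise | Final 30 s before CO2 | Final 30 s in CO2 |
| Removal spike | 16–8 s before CO2 ends | 8–16 s after it ends |

A phase counts as missing only if its wild-type amplitude would have been visible above the noise in those dim movies. I will put most confidence in defects common to both alleles and treat activity remaining in ot25 as a sign of another pathway. Where they differ, residual expression, other neurons, genetic background, and sensor level are all possible causes. AFD-specific rescue would help me investigate, though a gcy-8-driven rescue construct could itself be weakly expressed in the null.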